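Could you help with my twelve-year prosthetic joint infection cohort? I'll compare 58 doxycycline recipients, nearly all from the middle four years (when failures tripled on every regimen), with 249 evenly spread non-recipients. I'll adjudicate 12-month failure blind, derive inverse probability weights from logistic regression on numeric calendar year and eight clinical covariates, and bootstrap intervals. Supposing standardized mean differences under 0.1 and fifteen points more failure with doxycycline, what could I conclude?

The weights can remove confounding by period only if the treatment model captures how prescribing changed over time. Here doxycycline use rose and then fell, whereas numeric calendar year allows only a steady rise or fall in the log odds. Recipients cluster in the middle and non-recipients are evenly spread, so both groups have about the same mean year. The year coefficient will be near zero, and the weights will leave the clustering largely untouched. The standardized mean difference will still look excellent because it compares only means, although nearly all recipients and only about a third of non-recipients come from the high-failure period.

This imbalance is large enough to matter. As a rough illustration, suppose failure was 11% in the outer years and 33% in the middle, with no drug effect. Recipients would fail at about 33%, while non-recipients would average about 18%. That reproduces the entire fifteen-point gap. Blind adjudication cannot remove it, and the bootstrap would simply put an interval around the biased estimate.

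Confounding by indication could also remain, for example if doxycycline was chosen for retained implants or patients unfit for revision in ways the eight covariates miss. Its size is unknown, but it is not needed to explain this result.

The finding would therefore not show that doxycycline increases failure. The likeliest reading is that much or all of the excess reflects calendar period, with the true effect unresolved. The comparison should be restricted to the middle four years, where roughly 83 non-recipients are available, and the weights refitted there. Period indicators or a spline for year offer a secondary analysis, targeting the treated or overlap population because the outer years contain almost no recipients. Balance should be checked by period, and the corrected estimate will probably lie much nearer zero, with an interval of roughly fifteen points or more on either side.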